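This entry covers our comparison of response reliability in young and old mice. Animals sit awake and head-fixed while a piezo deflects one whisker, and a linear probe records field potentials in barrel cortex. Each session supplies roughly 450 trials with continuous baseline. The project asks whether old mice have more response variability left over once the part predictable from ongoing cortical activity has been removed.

Whatever the predictor misses ends up in the residual, so a poor state measure can create or conceal an age difference. Process each session separately.

1. Lock away 30% of trials, because residuals from fitted trials are too small.
2. Select one channel near layer 4. Further channels are unlikely to help, and current source density predictors tend to do worse.
3. Subtract onset voltage from the first 25 ms of each response and keep two principal components, giving a compact target.
4. Calculate level as the mean from −10 to 0 ms minus the mean from −1000 to −200 ms. Filter causally so that the response cannot contaminate it.
5. From the two seconds before onset, calculate R(a,b) = power(a to b Hz) / power(1 to 50 Hz). Use several values of a starting at 1, and run b from 5 to at least 40. This step matters most. The customary 1–5 Hz numerator comes from anesthesia, whereas waking states differ up to about 20 Hz. Keeping it can leave about a third of the predictable variance in the residual, and stopping the search at 10 Hz usually misses the best band.
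6. For each band, train a support vector machine on level and R to classify each component weight into quintiles. Predict the quintile's mean so that waveforms can be rebuilt.
7. Select the band by five-fold cross-validation within the training set, which keeps the test independent.
8. Score the selected band and 1–5 Hz on the locked trials as 1 − (summed squared error / summed squared deviation from the mean response). To guard against chance, check that the gain exceeds two resampling standard errors and that shuffled trials predict nothing.
9. Compare test residual variance between ages with the mouse as the unit, since sessions from one animal are related. List each session's band and both scores, because the benefit of tuning is not established across ages.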